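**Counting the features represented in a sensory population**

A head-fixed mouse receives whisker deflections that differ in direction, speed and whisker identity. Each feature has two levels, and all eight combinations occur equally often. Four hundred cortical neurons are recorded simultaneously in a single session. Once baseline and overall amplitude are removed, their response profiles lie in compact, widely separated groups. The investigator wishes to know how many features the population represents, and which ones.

Match the response groups to candidate features by adjusted mutual information (AMI), and take the best-scoring set.

That reading needs caution when real clusters merge, as they may when candidates are correlated or when pooled sessions shift a variable's profile. The maximum then tends to undercount, and the number must be established separately. In this experiment, the balanced design makes the features uncorrelated, there is no variation between sessions, and the groups are visibly distinct. The ordinary procedure is appropriate.

1. Average each task-related response within the eight stimulus conditions.
2. Centre each response and each feature vector, then scale to unit length. Dot products between different features will be zero.
3. If a feature can raise or lower firing, add the mirror image of every response. Each encoded feature should then supply two clusters.
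4. Run spherical k-means for, say, two to ten clusters, including odd counts. Call each partition U. Decide in advance how to handle the two-cluster solution, which may reflect only mirroring.
5. For each of the seven non-empty feature subsets, assign responses to the signed feature with the greatest cosine similarity. Call this partition V.
6. Compute AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]). MI is the mutual information between partitions, E[MI] is its expectation by chance, and H is entropy. With one session, no averaging across pools is needed.
7. Examine the grid of cluster and feature counts, and jackknife to confirm that the maximum is stable. Verify the grouping by checking that nearest-neighbour angles are smaller than in random data.

Report the subset at the maximum, with the best scores at other sizes alongside it. Although the chance correction still applies, a feature with its own well-populated, distinct clusters should improve agreement enough to be retained. The peak count needs no upward allowance.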